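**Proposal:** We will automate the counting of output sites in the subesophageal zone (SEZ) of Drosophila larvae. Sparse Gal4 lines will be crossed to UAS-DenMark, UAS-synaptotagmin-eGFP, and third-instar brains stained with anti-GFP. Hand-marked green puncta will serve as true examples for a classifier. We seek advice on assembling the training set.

**Review:** Your labels presume that an inducible gene yields nothing until induced. Such switches are seldom absolute, and amplified staining can make a small leak conspicuous. Strongly secreting yeast can darken a blot without their inducer, probably in just this way. Here, marker made without Gal4 would be labeled as true output, and the classifier would learn to overcount.

In adults, this reporter can produce aberrant green SEZ staining with unrelated drivers, probably without Gal4's help. In larvae that is only a suspicion, so settle it before annotating. Cross the same stock to flies lacking Gal4, and stain and image stage-matched larvae identically. If they are blank, proceed. Otherwise, accept as positive examples only puncta that clearly exceed those controls and follow independently mapped branches.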